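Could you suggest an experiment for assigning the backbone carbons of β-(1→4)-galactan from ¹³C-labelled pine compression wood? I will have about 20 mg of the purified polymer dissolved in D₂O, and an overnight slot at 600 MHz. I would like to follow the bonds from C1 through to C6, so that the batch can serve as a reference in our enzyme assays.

Run an ordinary solution-state INADEQUATE. That experiment gives incomplete galactan signals in intact, severe compression wood of young pine, where you would subtract opposite-wood slices from solid-state spin diffusion spectra instead. Your polymer, however, is purified and dissolved, so its chains move freely and there is no cellulose to overlap them.

Start at C1, near 105 ppm, and find C2 at the same double-quantum frequency, which is the sum of their two shifts. Continue pair by pair to C6, and use those values as your reference assignment.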